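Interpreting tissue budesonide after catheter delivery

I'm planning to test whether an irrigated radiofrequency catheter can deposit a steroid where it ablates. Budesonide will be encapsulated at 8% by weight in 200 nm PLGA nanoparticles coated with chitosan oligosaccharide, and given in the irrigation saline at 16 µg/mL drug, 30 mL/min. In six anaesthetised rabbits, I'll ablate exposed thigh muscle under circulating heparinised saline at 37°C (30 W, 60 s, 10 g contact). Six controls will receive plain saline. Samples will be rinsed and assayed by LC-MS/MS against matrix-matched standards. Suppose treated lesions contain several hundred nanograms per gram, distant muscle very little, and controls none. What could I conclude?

Your assay responds to extractable budesonide, whether free or encapsulated. Blank controls and matrix-matched standards make a false signal from heated muscle unlikely, and low levels in distant muscle argue against delivery through the circulation. Without local retention, rinsed lesions should resemble that distant muscle.

The main risk is reading surface drug as penetration. You infuse 480 µg per minute, and 300 ng/g corresponds to only about 20 µL of irrigant per gram. Rinsing should remove most loose fluid, but cationic particles stuck to the surface could supply that much. This would still be local deposition, though of a shallow kind.

The particles could also alter impedance and therefore heating. However, they amount to only 0.2 mg/mL against 9 mg/mL of salt, so conductivity should barely change, and different heating could not create budesonide.

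You could conclude that the catheter leaves rinse-resistant budesonide at the ablation site, acutely and with little in distant muscle. That supports your feasibility aim, but does not establish depth, persistence, biological effect or any benefit from radiofrequency or encapsulation. To claim that ablation drives drug into tissue, add sites irrigated with the power off and assay surface and deep slices separately.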